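A flat chromatogram can suggest, wrongly, that a reactor of leaky E. coli has released no peptide. The product is probably wrapped in membrane vesicles that withstand acid extraction, and it appears on a gel once detergent dissolves the sample.

Likewise, a reagent aimed at the inner face of a membrane transporter may block binding only partly, because too little enters the cell. Enough detergent makes inhibition complete. Both weak signals can be mistaken for facts about a molecule when the difficulty is reaching it.

**Worked case**

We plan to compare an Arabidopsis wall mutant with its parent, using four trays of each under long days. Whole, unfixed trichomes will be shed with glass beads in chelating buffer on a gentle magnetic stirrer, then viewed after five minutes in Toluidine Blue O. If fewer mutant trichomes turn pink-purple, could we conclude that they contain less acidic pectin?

The comparison assumes that the probe gets into both samples freely. Where entry is limiting, the better-sealed sample looks poorer, whatever it holds. The dye stands in for the transporter reagent, and pectin for the hidden site. Both counts may be too low, and a mutant that simply resists damage could be labelled pectin-deficient.

The conclusion is therefore unsupported. Stirred trichomes mostly remain faint at five minutes, probably because they are intact, whereas vortexed ones mostly colour by then. No detergent is needed here, since stirred trichomes stain within about an hour. Use 0.01% final dye for 60 minutes in the dark at room temperature. Sample both genotypes at 5, 30, 60 and 120 minutes, and compare them only when both stained fractions have stopped rising.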